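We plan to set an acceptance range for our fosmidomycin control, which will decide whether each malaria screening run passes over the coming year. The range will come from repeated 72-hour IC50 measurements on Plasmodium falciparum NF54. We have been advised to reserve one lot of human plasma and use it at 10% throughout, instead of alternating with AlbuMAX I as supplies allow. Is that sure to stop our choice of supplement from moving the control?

Yes, it removes changes of supplement as a source of variation. Parasites salvage plasma lipid that partly offsets fosmidomycin, and removing the lipids lowers the IC50 roughly threefold. If you alternate media, a sound run can fail, or the range can become too wide to catch a bad one.

1. Reserve enough of one plasma lot for the year and always use it at 10%, because protection may vary with donor and concentration.
2. Assay whole and delipidated portions side by side three times, with the same red cells and readout, to learn how much the medium matters. Add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium, and confirm similar drug-free growth.
3. Calculate the range from repeated whole-plasma runs only, since pooling media would disguise a systematic shift as assay scatter.
4. Record the source, lot and concentration beside the range, because it applies to those conditions.
5. Do not accept a substitute on good growth alone, since untreated parasites do not need salvage. Establish a new range whenever the supplement changes.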